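When a score responds to something besides its intended target, whichever condition has more of that extra ingredient gets undeserved credit. Brain images, for example, are smoothed to reduce noise. Smoothing that stops at anatomical boundaries averages fewer image elements than ordinary smoothing of the same width. If the accuracy score penalises averaging, the bounded method can win merely by doing less, while anatomy takes the credit.

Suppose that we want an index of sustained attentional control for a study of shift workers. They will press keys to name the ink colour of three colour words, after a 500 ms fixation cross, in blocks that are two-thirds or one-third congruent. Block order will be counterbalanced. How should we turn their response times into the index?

The natural index is the difference in congruency effect between blocks. Like the two smoothers, however, the blocks differ in a second quantity that feeds the score. Here it is how often a word requires the same response as on its last appearance. In mostly congruent blocks, this happens on two-thirds of congruent trials and one-sixth of incongruent trials. In the other blocks, it happens on one-third of each. If such matches save 40 ms, we obtain 20 ms of apparent control from memory alone.

A word can retrieve its latest response from several trials back, so previous-trial covariates miss it. Laboratories disagree on how much this explains, so test it locally. Before excluding trials, locate each word's last occurrence within participant and block. Code a response match as +0.5 and a mismatch as −0.5. Drop first appearances and trials with current, previous-trial or last-occurrence errors. Fit the multilevel congruency-by-block model with and without this code, and adopt no index of control if the interaction disappears.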